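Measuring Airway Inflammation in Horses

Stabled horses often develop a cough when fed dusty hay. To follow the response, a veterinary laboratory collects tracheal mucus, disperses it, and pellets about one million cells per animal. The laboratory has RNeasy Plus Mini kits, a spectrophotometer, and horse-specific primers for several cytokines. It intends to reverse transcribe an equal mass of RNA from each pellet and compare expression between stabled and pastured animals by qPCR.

A hasty extraction can overstate the RNA yield, because absorbance also counts DNA from bacteria in the mucus. Each reaction then receives less RNA than intended, whatever the primer specificity. Tough bacteria probably survive the lysis buffer, and the genomic DNA (gDNA) eliminator column captures only released DNA. Repeated DNase digestion is a poor remedy because it degrades RNA.

The bacteria must therefore be broken before DNA is removed. Add 350–600 µL of Buffer RLT Plus to each pellet, allowing for liquid that beads will retain, and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Centrifuge at 12,000 × g for 1 minute, pass the supernatant through the eliminator column, and purify RNA from the flow-through without DNase.

This procedure rests on limited experience with human sputum, so validate it for horses. Extract split samples with and without beads, then run universal bacterial PCR on RNA that has not been reverse transcribed. Look for a band that disappears with beads, having first confirmed that the polymerase gives none without template.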